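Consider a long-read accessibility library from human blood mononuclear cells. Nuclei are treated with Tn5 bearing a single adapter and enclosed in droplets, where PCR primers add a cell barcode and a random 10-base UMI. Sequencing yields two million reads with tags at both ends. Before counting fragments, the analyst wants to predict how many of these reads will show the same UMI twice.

A quick calculation with 4^(−10) predicts about two reads, yet well over a million is likely. The ends are not independent: their complementary adapters are thought to pair, allowing a strand to copy its own barcode and UMI. Expect roughly 80% agreement, a figure known from only one platform. To measure it, reverse-complement one tag and compare UMIs, allowing an edit distance that shuffled pairs from the same cell rarely meet. Agreeing reads are ordinary library products. Retain them, and use each tag copy to correct sequencing errors in the other.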